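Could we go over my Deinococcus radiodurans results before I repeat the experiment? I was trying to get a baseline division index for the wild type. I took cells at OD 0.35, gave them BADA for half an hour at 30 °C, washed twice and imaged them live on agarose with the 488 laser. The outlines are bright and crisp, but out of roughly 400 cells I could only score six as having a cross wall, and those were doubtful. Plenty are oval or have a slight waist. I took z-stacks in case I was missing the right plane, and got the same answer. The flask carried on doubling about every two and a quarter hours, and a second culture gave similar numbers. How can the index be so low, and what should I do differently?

The cross walls are almost certainly there. In live D. radiodurans, a half-hour BADA pulse labels the outer wall but leaves septa essentially dark, even though they are growing. This species lives mostly as pairs and tetrads, so your oval and waisted cells are probably pairs already. The doubling time is normal and the stacks exclude a missed plane, so don't use 6 in 400 as a baseline.

1. Counterstain the BADA sample with Nile Red, about 5 µg/mL for ten minutes, and image at 561 nm. It shows septal membranes independently of wall labelling, so expect red partitions inside green outlines. Count both septa and total cells in the red channel.
2. If you need a wall label in the septa, you could try BADA for a full generation, or the smaller HADA, but check either against Nile Red before trusting it. Why BADA misses septa is unknown, though poor access is plausible. Wash cold and image promptly, since septa built after washout will be dark with either probe.
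3. If Nile Red also shows no partitions, question the organism, especially if both cultures shared a source. Look for tetrads in DIC and pink-orange colonies, and restart from a verified stock or check by 16S sequencing.

Raising the contrast on single slices of your existing stacks may reveal faint septa, but is unlikely to give a reliable index. When scoring the repeat, count growing septa separately from the complete wall between sisters, or nearly everything will appear to be dividing.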